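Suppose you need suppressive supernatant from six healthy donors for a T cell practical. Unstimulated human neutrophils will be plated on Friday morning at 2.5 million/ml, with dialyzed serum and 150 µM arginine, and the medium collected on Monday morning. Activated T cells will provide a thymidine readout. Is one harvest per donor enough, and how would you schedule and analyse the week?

Model answer: Relying on one collection is risky when a quick effect and a slow one oppose each other, since sampling too soon catches the wrong one. Neutrophils release a small stimulatory factor in minutes, so medium taken within 24 hours can enhance T cell division despite high arginase. That reversal requires arginine still to be available.

Friday to Monday, however, is 72 hours. In this medium, that is long enough for 1.25 million cells/ml or more to deplete arginine and abolish proliferation, and the planned density is double that. One harvest per donor will serve.

Start the T cells on Monday, add labeled thymidine after 48 hours on Wednesday, and count 16 hours later on Thursday. Average replicate wells, divide by the matching activated medium control, and treat the six donors as six replicates.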